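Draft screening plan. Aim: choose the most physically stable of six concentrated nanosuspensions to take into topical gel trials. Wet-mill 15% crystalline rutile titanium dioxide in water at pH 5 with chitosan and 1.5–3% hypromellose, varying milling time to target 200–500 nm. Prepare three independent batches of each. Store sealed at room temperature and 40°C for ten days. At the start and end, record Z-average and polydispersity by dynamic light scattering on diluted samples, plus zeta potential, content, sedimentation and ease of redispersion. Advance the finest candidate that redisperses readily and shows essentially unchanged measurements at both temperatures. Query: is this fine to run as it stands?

You want a concentrate that stays dispersed, and much of your evidence will come from diluted samples, so I first wonder what dilution could erase. With a milled drug, fine particles can dissolve in the diluent and distort the size distribution. Rutile is practically insoluble at pH 5, so that concern falls away. The same fact makes ripening over ten days negligible, and rutile is already the stable crystal form, so a polymorphic change is no worry either.

Dilution can still break up weak flocs, which chitosan bridging or excess hypromellose might produce. However, you also record sedimentation and redispersion in the stored material. Flocculation that matters for handling should show there, while hard aggregates should show in size or polydispersity. Rutile is dense enough that some settling is likely even in a good formulation, and your redispersion criterion sensibly separates that from caking.

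Could the polymers make a poor candidate look stable? Higher viscosity slows settling, but that is a real benefit in the concentrate, and its effect on apparent size becomes small at the high dilution such a strong scatterer needs. Chitosan should remain charged and soluble at pH 5, and 40°C is below the usual thermal gelation range of hypromellose. Photocatalytic polymer damage is conceivable, but rutile under ordinary indoor storage makes it a small risk over this period.

Ten days will not establish shelf life or compatibility with the gel, but you are only choosing what to take into those trials, and three independent batches at two temperatures are a reasonable basis. I am fairly confident the plan will support that choice, so run it as it stands.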